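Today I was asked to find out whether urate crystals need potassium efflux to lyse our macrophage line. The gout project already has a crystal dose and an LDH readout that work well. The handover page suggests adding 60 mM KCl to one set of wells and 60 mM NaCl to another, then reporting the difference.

I cannot assume NaCl does nothing. It can block most amoebic killing at such doses, disguising potassium's greater potency. With crystals it may be inert, which I can check against unsupplemented wells.

I will double KCl, NaCl and choline chloride stepwise from 1.5 mM, going beyond 50 mM if needed and tolerated. Potassium sulfate goes alongside at half the molarity. After fitting half-inhibitory concentrations per added cation, I will call the protection selective if the potassium salts agree and both controls need reliably more, or never protect.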